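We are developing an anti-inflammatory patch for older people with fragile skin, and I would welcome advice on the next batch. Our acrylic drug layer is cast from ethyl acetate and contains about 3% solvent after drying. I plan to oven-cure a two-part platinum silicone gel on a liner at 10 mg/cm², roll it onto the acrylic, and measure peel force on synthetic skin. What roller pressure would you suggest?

Skip that transfer, because gel cured beforehand can part from the acrylic and stay on the wearer. Cast it wet onto the drug layer. First reduce your 3% solvent to less than 1%, trying an hour at 80 °C. Blend equal silicone parts, remove bubbles, and spread 15–20 mg/cm² within half an hour. Leftover solvent and thin coats both risk undercure, and your 10 leaves no margin. Bake for ten minutes at 100 °C. Your drug needs its own trial, so look for smearing after peeling and assay content and release.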